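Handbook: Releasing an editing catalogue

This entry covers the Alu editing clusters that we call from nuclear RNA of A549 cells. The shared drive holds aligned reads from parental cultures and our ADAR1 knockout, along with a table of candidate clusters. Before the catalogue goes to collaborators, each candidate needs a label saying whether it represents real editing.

1. Sequence an ADAR1/ADAR2 double knockout too, because ADAR2 alone can maintain almost half of cluster editing, chiefly intronic.
2. Compute G/(A+G) over identical, well-covered regions, so that genotypes are comparable.
3. Pass clusters that drop at least 85% in the double knockout, since real editing requires an enzyme. Fail unchanged clusters and mark the others ambiguous.
4. Consult the single knockout only for ADAR1 dependence, because filtering against it discards real editing.
5. Compare A-to-G with C-to-T cluster counts in each knockout to check what survives, since findings elsewhere are mixed.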